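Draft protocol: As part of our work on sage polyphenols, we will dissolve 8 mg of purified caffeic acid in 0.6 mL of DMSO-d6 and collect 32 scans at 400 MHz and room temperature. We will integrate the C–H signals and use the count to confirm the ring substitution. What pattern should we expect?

Comments: Reading substitution from a count assumes that every proton shows itself. In larger, ether-linked salvianolic-type acids, some C–H signals can flatten into the baseline in this solvent, so that rings look too substituted until a recount with D2O. The proposed cause requires the molecule to change shape or hydrogen bonding slowly enough to smear those lines.

Caffeic acid is a single small unit with no crowded ether linkage. Its conformations average rapidly, and its complete C–H spectrum in DMSO-d6 is well known. Expect five such protons, and proceed as drafted.

1. Acquire the spectrum at room temperature.
2. Find the two alkene doublets, each split by about 16 Hz, and set one integral to 1.
3. Confirm the trisubstituted ring from its three aromatic protons.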